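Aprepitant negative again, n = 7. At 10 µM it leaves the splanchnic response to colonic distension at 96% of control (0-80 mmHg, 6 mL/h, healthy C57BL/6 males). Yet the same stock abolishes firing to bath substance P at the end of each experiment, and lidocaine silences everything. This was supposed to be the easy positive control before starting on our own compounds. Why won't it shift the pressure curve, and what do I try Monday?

Your ramp is probably too brief or mild to release much substance P, leaving aprepitant little to block. Your controls show that the drug and recording work, so I'd stop at seven.

On Monday, fill at 1 mL/h with atropine and nifedipine (10 µM each) to suppress contractions. Run two reference ramps to 40 mmHg, apply 10 µM aprepitant or vehicle in separate preps, then ramp once to 120 mmHg over about ten minutes. Normalise firing above rest to the second reference peak, and look for about a third less with unchanged compliance. This is supraphysiological and not widely validated, so pilot five preps each.

If that fails, sensitise with mustard oil (try 100 µM) between sets of three usual fills. Aprepitant pretreatment should reduce only the increase, and 1 µM limits off-target effects. If sensitisation is weak, try substance P before the fills, or colons from mice with colitis.

If your compounds should suppress mechanosensitivity directly, keep your current ramp and use a partially blocking lidocaine concentration as your positive control, titrating up from 100 µM.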